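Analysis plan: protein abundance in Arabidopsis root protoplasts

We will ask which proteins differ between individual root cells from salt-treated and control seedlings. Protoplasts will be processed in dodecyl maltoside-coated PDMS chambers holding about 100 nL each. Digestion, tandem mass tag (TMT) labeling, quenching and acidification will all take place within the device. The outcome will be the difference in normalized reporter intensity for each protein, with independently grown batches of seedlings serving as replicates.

Sample preparation will depart from the standard tube procedure by using Tris as the quencher. The customary hydroxylamine, once combined with formic acid in PDMS, generates bubbles and darkened channels. Displaced sample or obstructed flow could then distort the intensities being compared. Although this behavior is known from a single chip design, we will not presume that ours escapes it.

Peptides will react with TMT for one hour in 100 mM triethylammonium bicarbonate containing 10% acetonitrile. Each chamber will then receive 20 nL of a 200 mM Tris solution, whose primary amine uses up the remaining tag. Because on-chip mixing can be slow, this incubation will last another full hour. Formic acid at 10% will next be added to reach 5%, followed by 55 minutes at 40 °C. Neither the buffer nor the acid needs replacing, since the Tris substitution prevents bubbling and darkening in their presence.

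Log intensities will be normalized and summarized by seedling batch. Both salt-treated and control cells will be prepared with Tris throughout.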